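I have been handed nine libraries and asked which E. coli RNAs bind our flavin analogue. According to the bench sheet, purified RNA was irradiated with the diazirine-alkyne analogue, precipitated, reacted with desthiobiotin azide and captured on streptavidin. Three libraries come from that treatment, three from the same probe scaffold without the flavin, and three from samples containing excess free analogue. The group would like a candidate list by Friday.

Could the tag have chosen these RNAs? That worries me when desthiobiotin is on the probe during irradiation, because weak contacts from the tag or linker can become permanent and swamp the target. Here it arrived after the light exposure and precipitation, so it could not have steered the crosslinking. Nothing needs remaking. I will run the usual differential analysis against the flavin-free scaffold, starting with log₂ fold change above 0.5 and adjusted p below 0.05. Then I will check which candidates drop with free analogue and send that list.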